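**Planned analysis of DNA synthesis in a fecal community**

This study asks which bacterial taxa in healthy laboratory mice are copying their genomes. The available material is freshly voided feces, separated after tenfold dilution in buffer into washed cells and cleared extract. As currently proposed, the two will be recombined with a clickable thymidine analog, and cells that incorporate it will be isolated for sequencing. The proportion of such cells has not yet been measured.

**Incubation.** Cleared extract will be combined with an equal volume of reduced BHI broth containing hemin before the cells are returned. Extract alone appears more physiological, but it gives practically no incorporation and would leave nothing to analyze. Half-strength broth restores a signal similar to that of full broth. Cells will receive 20 µM EdU anaerobically at 37°C for three hours.

**Quality control.** Because the evidence for this mixture is limited to one laboratory, a broth-only tube will accompany each run. Signal confined to that tube will prompt a review of the medium.

**Quantification.** We will subtract the positive fraction of a clicked, analog-free control from that of each sample, using DNA-stained cells as the denominator. Sort duration will be the required cell number divided by the product of this net fraction, event rate and recovery.

**Inference.** Sorted cells will be compared with the complete post-incubation community, with input and sheath-fluid sequences as controls. Conclusions will concern replication potential under broth supplementation. They will not establish growth in vivo, and missing taxa will not be presumed inactive.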